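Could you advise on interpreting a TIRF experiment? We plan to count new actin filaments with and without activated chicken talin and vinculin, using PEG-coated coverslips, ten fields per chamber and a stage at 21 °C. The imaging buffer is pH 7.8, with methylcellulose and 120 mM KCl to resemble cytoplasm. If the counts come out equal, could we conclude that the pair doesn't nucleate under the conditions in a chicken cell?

Your conclusion concerns a whole environment, of which the chamber reproduces one part. Moving a single variable to its natural value needn't bring a reaction closer to its natural rate, because you may import an obstacle and leave behind whatever overcomes it.

The obstacle here is KCl, which screens the attraction between charged protein surfaces. Left behind are a bird's body heat and a nearly neutral cytoplasm, conditions that encourage actin assembly and probably provide more nuclei for the pair to hold together. Your counts could therefore be too low, and equal counts would establish only that you detect no nucleation in that buffer at that temperature.

Salt alone can erase nucleation by activated talin-vinculin: at 20 °C and pH 7.8, 75 mM KCl is enough, although activity is strong in 100 mM at 37 °C and pH 7.0. For your constructs under avian conditions this is a suspicion, so test it. Heat the chamber and objective to the bird's temperature, about 41 °C, adjust the buffer to cytoplasmic pH at that temperature, and begin at 100 mM KCl, going higher if you see activity. Add an activity control at 25 mM KCl, pH 7.8 and 20 °C, and give each condition its own actin-only count. If neither shows extra filaments, question the preparation or its activation first.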